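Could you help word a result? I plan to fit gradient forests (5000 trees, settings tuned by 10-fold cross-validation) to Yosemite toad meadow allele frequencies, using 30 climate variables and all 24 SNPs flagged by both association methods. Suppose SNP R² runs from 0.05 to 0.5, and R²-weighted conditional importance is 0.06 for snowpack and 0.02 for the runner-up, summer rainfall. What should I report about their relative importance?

Let's put 0.06 beside 0.02 and ask what each measures. Gradient forests divide each SNP's predictive R² among the climate variables, then average across SNPs with positive R². Both numbers are on the same scale, so we can take their ratio. The spread from 0.05 to 0.5 is already accommodated, because better-predicted SNPs contribute more.

We should consider whether correlation among 30 climate variables has manufactured the lead. Summer rainfall might share its credit with several close relatives, while snowpack keeps more of its own. Conditional permutation reduces the credit variables gain merely through correlation, although the values still depend on the predictor set. Reversing the order would take a threefold relative shift, and nothing here points to one. We can report the ranking for this model without claiming that snowpack exerts three times the selection.

We also chose these SNPs for their climate associations, so their R² values will be optimistic, and spatial population structure may contribute. Could a few loci carry the result? One SNP can supply at most about 0.5 divided by 24, or 0.02, so even the strongest could not erase the 0.04 gap alone. Several linked SNPs could matter more, but we have no sign of that. These points mainly limit our claim to the candidate loci.

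We can write: "Snowpack was the most important climatic predictor of allele-frequency turnover among meadows at the 24 candidate SNPs, with approximately three times the R²-weighted conditional importance of the next-ranked variable, summer rainfall (0.06 versus 0.02). Individual SNP R² values ranged from 0.05 to 0.50." In the discussion, we can describe this as consistent with snowpack-related local adaptation.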